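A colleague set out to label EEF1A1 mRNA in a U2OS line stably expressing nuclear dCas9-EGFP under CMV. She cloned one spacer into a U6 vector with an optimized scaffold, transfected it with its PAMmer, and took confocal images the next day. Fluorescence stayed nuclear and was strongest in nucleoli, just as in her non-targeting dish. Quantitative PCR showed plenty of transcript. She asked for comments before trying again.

Most people would order several new spacers. Yet each would come from the same lone cassette, which probably makes too little guide for this much dCas9. Nucleoli are where the unloaded protein accumulates, and neither a better scaffold nor a plentiful target guarantees loading.

She should keep her spacer and multiply the whole unit of U6 promoter, spacer, scaffold and terminator. I recommend three-copy and six-copy plasmids with an mCherry marker, assembled through unique Gibson linkers and checked for lost repeats after growth in recombination-deficient bacteria.

Her present line should serve, although Tet-On dCas9 would leak less into the cytoplasm. She should retain the PAMmer in either case.

At about 24 hours, she should measure roughly 100 red cells per construct and divide cytoplasmic by nuclear mean intensity, subtracting background from both. Fading nucleoli and a ratio that rises with copy number, beyond copy-matched non-targeting controls, would support my diagnosis. That check matters because the diagnosis is indirect, and single cassettes do work in some setups. She should then confirm the target by smFISH.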